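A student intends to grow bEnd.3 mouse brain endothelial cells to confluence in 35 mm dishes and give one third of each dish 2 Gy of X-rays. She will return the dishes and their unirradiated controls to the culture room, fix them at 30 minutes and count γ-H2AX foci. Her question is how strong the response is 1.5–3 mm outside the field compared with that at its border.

Question 1: How will her plan distort the answer?

It will understate distant damage. Although stirred medium might seem likely to spread the response, moving dishes before fixation reduces distant counts relative to border counts.

Question 2: Why won't subtracting her controls repair this?

They measure background staining. They contain no radiation-induced signal, so they cannot show its loss.

Question 3: What should she change?

She should leave the dishes motionless in the irradiator for all 30 minutes, on a warmed stage in CO2-independent medium, and add fixative there.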